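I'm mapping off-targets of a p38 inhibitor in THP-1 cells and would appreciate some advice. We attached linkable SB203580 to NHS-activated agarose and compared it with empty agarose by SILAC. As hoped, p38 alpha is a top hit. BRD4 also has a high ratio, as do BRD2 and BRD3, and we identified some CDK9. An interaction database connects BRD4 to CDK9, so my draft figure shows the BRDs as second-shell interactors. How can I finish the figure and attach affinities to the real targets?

A protein gets a high SILAC ratio either by touching the immobilized compound or by riding on something that does. The ratio looks the same in both cases, and a database link cannot distinguish them. Bromodomain pockets offer a direct route, even for inhibitors with no evident acetyl-lysine mimic.

First, consider the precedent. Linkable SB203580, VI16743 and other structurally different kinase ligands bring down BRD2, BRD3 and BRD4 as a group. For your ligand, this record consists of enrichment without proof of contact.

Second, read the family pattern. CDK9 can bind inhibitor beads independently, and only BRD4 of your three has the tail that recruits it. Your BRD2 and BRD3 ratios therefore favor bromodomain binding. BRD4 alone with CDK9-cyclin T, despite detectable BRD2 and BRD3 in the input, would have favored your drawing.

Third, continue measuring background on empty agarose. Filtering against a kinase-dead version of the compound could discard proteins whose bromodomains bind both versions.

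Fourth, and most importantly, redraw all three with dashed lines to the compound. Caption them as putative direct binders, probably through their bromodomains, with indirect capture not excluded.

Fifth, pretreat separate lysate aliquots with increasing free SB203580, I-BET762, or a CDK9-selective inhibitor. SB203580 removes targets and their partners alike, so it shows only specificity. Make the lines solid if I-BET762 displaces the BRDs and they remain when CDK9 is competed away. If one tracks CDK9 in the kinase-selective series, draw it as indirect.

Sixth, perform another pulldown on the vehicle flow-through to account for depletion. Multiply each protein's SB203580 EC50 by its second-to-first pulldown intensity ratio to obtain the apparent Kd.

Last, confirm the pocket using BRD4 Y97A and Y390A, which impair the first and second bromodomains respectively. Interpret weak competition cautiously on beads that engage both domains, since blocking just one may release little protein.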